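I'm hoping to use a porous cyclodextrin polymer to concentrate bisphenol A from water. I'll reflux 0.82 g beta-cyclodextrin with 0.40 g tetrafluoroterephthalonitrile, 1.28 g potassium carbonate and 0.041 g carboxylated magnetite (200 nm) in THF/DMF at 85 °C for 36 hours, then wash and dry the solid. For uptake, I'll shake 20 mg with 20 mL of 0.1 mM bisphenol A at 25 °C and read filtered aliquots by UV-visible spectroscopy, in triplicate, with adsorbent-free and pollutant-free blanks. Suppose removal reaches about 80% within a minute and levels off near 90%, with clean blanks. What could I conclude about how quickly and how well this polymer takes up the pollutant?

You could conclude that the polymer takes up bisphenol A rapidly and effectively under these conditions. It reaches nearly nine-tenths of its final uptake within a minute and holds about 21 mg per gram at the plateau.

Working that through, 20 mL of 0.1 mM solution contains 2 µmol, or about 0.46 mg. Removing 80% with 20 mg of solid gives roughly 18 mg/g, and removing 90% gives roughly 21 mg/g. That leaves 10 µM, or 2.3 mg/L, in solution, so the distribution coefficient is about 9 L/g. The loading is reasonable for this material, since 0.09 mmol/g needs only a fraction of the cyclodextrin cavities you would expect it to contain.

Could the bisphenol A be disappearing onto the filter instead? Your adsorbent-free blank, filtered the same way, would show that, and the pollutant-free blank would reveal UV-absorbing material leaching from the polymer. With both clean, I'm comfortable assigning the loss to uptake by the solid.

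The speed suggests readily accessible binding sites. Most of the uptake is over by one minute, so I'd quote the removal at that time, as a precise rate constant would need earlier samples. Likewise, 21 mg/g is the loading at this concentration and dose, and the maximum capacity would come from an isotherm. For your capture step, a few minutes of shaking at 1 g/L is a sensible starting point.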